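How can something be in a sample and missing from the count? In genomes of methane-consuming archaea, software can overlook a copy of the mcrA gene because the assembled sequence ends partway through it. The fragment isn't recognised as a gene, and two copies are reported as one.

At sea, surveys spot the symbiont Richelia inside diatoms by its orange fluorescence. Some populations shine red instead, for reasons unknown, and on filters they blend in with the host's chloroplasts. Both searches define their object too narrowly.

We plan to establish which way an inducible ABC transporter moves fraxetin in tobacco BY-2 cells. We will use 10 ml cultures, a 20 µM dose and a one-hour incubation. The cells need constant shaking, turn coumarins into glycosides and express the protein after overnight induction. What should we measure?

A search for fraxetin alone would be just as narrow. Its glycosides would drop out like the gene fragment and the red symbionts, taking most of the cellular total with them. There is also a hazard particular to this system: an exporter can leave cells with more free fraxetin but far less conjugate, and so pass for an importer. Assign direction from the sum of all forms in cells and medium.

1. Identify derivatives by LC-MS of fed and unfed controls, looking for gains of 162.053 Da.
2. Match density and induction between lines. After feeding, filter and immediately freeze both fractions.
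3. Total the moles of parent and conjugates in cells (C) and medium (M), using fraxin to calibrate glycosides.
4. Check C + M against the amount added.
5. Calculate C/(C + M). Values below the control's support export, and higher ones support import.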